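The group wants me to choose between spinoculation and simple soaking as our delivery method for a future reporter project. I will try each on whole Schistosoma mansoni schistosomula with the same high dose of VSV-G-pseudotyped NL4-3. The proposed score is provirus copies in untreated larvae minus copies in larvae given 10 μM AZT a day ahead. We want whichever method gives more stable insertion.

A provirus PCR signal arises from any matching DNA in the extract, whether leftover plasmid, free cDNA or an insertion. Subtracting the AZT group assumes that the drug removes the part due to transduction. In intact schistosomula it causes no detectable reduction, even though drug-free larvae show integration by sequencing. Both scores could sit near zero, and I would be ranking noise.

Each delivery method therefore needs its own heated control. I will split DNase-treated vector, keep one share at 65°C for two hours, dose equally, and measure early and late cDNA at 48 hours. The heated samples should be near background.

More heat-sensitive DNA might only mean more entry, so I also need junction libraries from equal DNA inputs, sequenced to equal depth. I will require a vector end with at least 30 uniquely mapped host bases, remove duplicates and merge sites within 250 bases. Sites where the terminal CA directly joins worm DNA bear integrase's signature and get their own column.

I will recommend the method that gives a heat-sensitive signal and consistently more of those sites across replicates.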